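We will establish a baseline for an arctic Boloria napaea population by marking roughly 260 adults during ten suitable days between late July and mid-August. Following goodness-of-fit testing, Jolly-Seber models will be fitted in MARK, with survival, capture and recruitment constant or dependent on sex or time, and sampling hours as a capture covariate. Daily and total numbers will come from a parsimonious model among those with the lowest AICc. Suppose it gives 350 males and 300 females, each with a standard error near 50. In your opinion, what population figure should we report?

It helps to follow a butterfly into the estimate. It emerges, becomes available for capture, may be marked, and eventually dies or leaves. Jolly-Seber models allow for this turnover, so the seasonal total already includes unmarked adults and, when gross recruitment is estimated, those that come and go between visits. Daily estimates must not be summed. Adults that die before your first visit or emerge after your last are missed, but late July to mid-August should cover most of a short arctic flight season. Immature stages are also left out, which matters if development takes two years, so the figure describes that year's adults.

The next question is whether another well-supported model would give a different number. Models with similar AICc can distribute recruitment differently among days, so the shape and date of the peak may shift. The total is better anchored, because you will have handled about 260 of an estimated 650 animals, or 40%. Alternatives would have to move it by something like 100 or more to alter the baseline materially. With acceptable fit, and sex and effort considered, I would expect shifts of roughly a few tens. Model averaging is a reasonable way to include that uncertainty, but near-ties alone do not undermine the estimate.

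Finally, the sexes add to 650, with a standard error of √(50² + 50²), or about 71, if the estimates are independent. Shared parameters can correlate them, so include the covariance from MARK. Even perfect correlation would only raise the standard error to 100.

I would report about 650 adults using the site over the sampled flight period, with an approximate 95% interval of 510 to 790, widened as needed for that covariance. Give the components as 350 males and 300 females, each with a standard error near 50.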